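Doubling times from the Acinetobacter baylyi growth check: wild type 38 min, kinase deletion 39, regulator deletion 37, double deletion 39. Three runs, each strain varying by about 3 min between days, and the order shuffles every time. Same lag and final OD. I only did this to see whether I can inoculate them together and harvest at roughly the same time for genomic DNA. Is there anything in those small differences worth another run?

No, there's nothing there worth another run. The strains differ by at most 2 minutes, which is less than the variation between days, and the order shuffles each time. With the same lag and final OD, they grow alike for your purposes.

Inoculate them together and harvest them together in late log or early stationary phase. An ordinary overnight culture is fine for genomic DNA, and any small difference in yield will disappear when you normalise the DNA concentrations.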